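Dear colleague,

Seeing an NADPH sensor fail to accumulate in chloroplasts, you could easily conclude that its transit peptide was faulty. You would be wrong, because shortening a linker elsewhere in the protein lets it in with that peptide unchanged. The reason remains a mystery. Delivery has several requirements, and a stranded protein doesn't tell you which went unmet.

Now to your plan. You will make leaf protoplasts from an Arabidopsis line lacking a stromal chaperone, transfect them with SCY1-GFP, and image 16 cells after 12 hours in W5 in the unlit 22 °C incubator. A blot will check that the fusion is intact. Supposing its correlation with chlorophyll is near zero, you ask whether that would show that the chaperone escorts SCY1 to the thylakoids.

Your missing chaperone is the tempting culprit, as the transit peptide was for the sensor. But the blot and the image together would show only that the protein was made and failed to arrive. Another unmet requirement could have you awarding the chaperone a job it doesn't do.

In your case we know of one, and it is in the incubator. SCY1-GFP remains stromal in darkness even in normal cells, giving a correlation near zero. With light it reaches the thylakoids and gives about 0.7, probably because insertion needs their stronger proton motive force.

Please grow mutant and wild-type plants on a reversed cycle of 12 hours light and 12 dark, and incubate both sets of protoplasts under growth lights during the plants' day. Keep dark duplicates to compare import alone. You will have a case for the chaperone if lit wild-type cells deliver SCY1-GFP and lit mutant cells leave it in the stroma.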